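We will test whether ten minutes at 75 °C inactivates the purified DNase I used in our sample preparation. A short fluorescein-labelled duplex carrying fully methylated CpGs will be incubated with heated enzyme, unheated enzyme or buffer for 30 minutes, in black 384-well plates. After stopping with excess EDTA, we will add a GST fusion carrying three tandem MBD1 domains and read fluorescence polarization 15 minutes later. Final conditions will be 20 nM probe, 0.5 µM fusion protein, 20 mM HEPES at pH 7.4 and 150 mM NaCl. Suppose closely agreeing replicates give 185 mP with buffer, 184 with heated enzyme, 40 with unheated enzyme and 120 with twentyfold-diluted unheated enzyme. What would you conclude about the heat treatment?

Start with what the numbers represent. Intact methylated duplex binds the large fusion protein and tumbles slowly, giving 185 mP. Digestion leaves fluorescein on small fragments that tumble quickly, giving 40. Heated enzyme gives 184, so we need to ask whether active enzyme could hide behind that reading.

EDTA stops DNase by removing its metal ions, and it is still present when the detector arrives. Could it damage that protein too? Full-length MBD1 has zinc-binding regions, but its methyl-binding domain does not require zinc. Besides, the buffer wells receive the same EDTA and still give a high signal.

The fusion protein could shield DNA as well as report on it, but it arrives after digestion has ended. Its tandem domains and twenty-fivefold excess might also hold lightly nicked duplexes together, concealing a little cutting. Here the diluted enzyme is informative. Just five percent of the original activity lowers the signal by 65 mP, nearly half the available range, so the detector plainly does not conceal activity on that scale.

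Heating can aggregate a protein as well as unfold it, and aggregates that bound the probe could raise polarization. However, they would have to bind digested fragments and happen to reproduce the buffer value almost exactly across replicates. That is a strained explanation. Fluorescein responds to pH, and plates can adsorb reagents, but all wells share the same buffer and plastic.

How small is the remaining activity, then? A straight-line estimate from a one mP difference would put it well below one percent. One dilution does not establish the curve's shape, though, and several nicks may be needed before binding is lost, so I would not quote that as a measured limit.

I would conclude that ten minutes at 75 °C inactivated the DNase I to below this assay's detection limit, leaving well under five percent of its starting activity. I am confident of that for the buffer and thirty-minute incubation tested, and would use the heat step under those conditions.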